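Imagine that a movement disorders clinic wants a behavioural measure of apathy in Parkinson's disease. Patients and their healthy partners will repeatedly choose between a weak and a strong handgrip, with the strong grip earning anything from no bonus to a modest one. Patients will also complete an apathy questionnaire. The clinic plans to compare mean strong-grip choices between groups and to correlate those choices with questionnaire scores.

1. What could a quick reading of the means get wrong?

It could credit all patients with the behaviour of a few who never pick the weak grip. In some depression samples, these people are roughly three times as frequent as among controls, so patients seem more willing to work for no bonus. Findings vary between laboratories, and the clinic must find out whether anything similar occurs in Parkinson's disease.

2. How should it find out?

It should tally those who always grip strongly in each group. With and without them, it should then calculate estimates and confidence intervals for the group difference at no bonus, at the top bonus and in the change between the two. The apathy correlation needs the same treatment.

3. Suppose patients fall behind at the top bonus only once those people are removed. What should be reported?

Removing more maximum scores from one group pulls its mean down by arithmetic alone, so this would not establish apathy. The clinic should publish the tallies and both analyses, describing the deficit as provisional.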